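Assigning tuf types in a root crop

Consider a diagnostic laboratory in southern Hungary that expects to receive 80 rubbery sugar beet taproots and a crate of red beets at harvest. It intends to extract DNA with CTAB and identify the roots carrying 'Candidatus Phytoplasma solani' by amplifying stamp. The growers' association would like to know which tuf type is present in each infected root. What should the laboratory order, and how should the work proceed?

Two primer systems are needed, because the customary one alone types only a little over half of infected sugar beets and can miss a whole batch of red beets. The reason is unresolved. Most of the affected extracts still amplify for vmp1, so an empty tuf lane shows neither a healthy root nor ruined DNA.

Begin with nested PCR, using Tuf1f/Tuf1r and then fTufAy/rTufAy, and retain all clear products. Next comes the step that determines how complete the report will be: amplify each weak or negative extract with fusAF1/tufBR1, and reamplify that product with fusAF2/tufBR1. Roughly nine tenths of the missing sugar beets are recovered, and red beets are rescued as well.

Cut one portion of each product with HpaII and another with TaiI. Compare the fragments on 8% polyacrylamide with tuf-a, tuf-b and tuf-d standards. The last standard is essential, since tuf-d can make up about three quarters of typed sugar beets.

A few percent of sugar beets resist both systems. Report these, and only these, as infected but lacking a tuf type.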